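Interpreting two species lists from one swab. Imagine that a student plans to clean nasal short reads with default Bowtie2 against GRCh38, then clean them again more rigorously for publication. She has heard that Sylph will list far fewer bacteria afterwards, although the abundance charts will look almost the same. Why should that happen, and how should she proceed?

The second pass itself is responsible. Using `--very-sensitive-local` with unpaired mates shortens each list by about two-thirds, with either GRCh38 or T2T-CHM13, despite negligible viral loss in simulations. Charts dominated by abundant species barely change. The mechanism is unproven: the pass may strip reads from scarce bacteria, or it may remove human reads that produce false detections. Neither list can be presumed true.

She should measure the drop on 5 to 10 samples profiled both ways, deposit reads strictly filtered against T2T-CHM13, and compare richness only among samples filtered alike.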